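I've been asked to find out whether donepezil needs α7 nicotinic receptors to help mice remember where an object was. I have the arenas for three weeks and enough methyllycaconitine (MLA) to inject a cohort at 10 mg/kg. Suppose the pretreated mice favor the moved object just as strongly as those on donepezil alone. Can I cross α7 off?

Not on that alone. However well MLA works in a dish, that dose seems to leave roughly five sixths of mouse brain α7 receptors unoccupied, so I could get this result under either mechanism. Labs get different results with MLA, which means I need my own check: vehicle, a known selective α7 agonist, and agonist plus MLA, with my route, timing and task. Since I'm starting fresh, picking by measured occupancy is also an option, and subcutaneous NS-6740 at 10 mg/kg fills nearly all those receptors. Until I've shown a working block, α7 stays on my list.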